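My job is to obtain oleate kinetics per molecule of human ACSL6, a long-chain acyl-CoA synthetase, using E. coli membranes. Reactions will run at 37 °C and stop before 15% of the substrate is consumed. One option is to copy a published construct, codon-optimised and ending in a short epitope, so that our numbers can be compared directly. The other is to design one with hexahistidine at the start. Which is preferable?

Substrate depletion would be most people's first concern, but stopping below 15% conversion takes care of it. I am less comfortable that copying the construct means checking an altered molecule only against the same alteration. Extra material near a working surface can block its contacts, and everyone who uses that design inherits the handicap.

I remember a kinase in the parasite Toxoplasma whose fluorescent degradation tag impairs gliding before degradation is even induced, probably through bulk. Removing the kinase then seems to do nothing, and it takes the untagged parent to expose the poor baseline.

The published enzyme could be my poor baseline. I might reproduce its rate perfectly and still report too slow an enzyme. Nor is a short epitope necessarily safe. On the C-terminus of ACSL6, a short tag can cost about nine-tenths of the activity seen with an N-terminal tag, probably because that end must fold inward for catalysis. Not every lab sees such a penalty, so I will measure it.

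I choose the second design: start codon, six histidines, short linker, full-length protein, stop. The published construct and an untagged version will grow in separate cultures. I will quantify all three with one ACSL6 antibody, counting bands near 70 and 140 kDa, and fit each separately. Wherever they differ, I will report the untagged parameters.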